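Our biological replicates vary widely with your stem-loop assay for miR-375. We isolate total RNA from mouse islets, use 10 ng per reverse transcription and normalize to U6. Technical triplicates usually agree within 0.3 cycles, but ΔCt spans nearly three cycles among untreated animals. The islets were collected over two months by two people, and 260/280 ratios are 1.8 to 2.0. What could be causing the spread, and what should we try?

The likeliest cause is U6 varying with islet handling and RNA quality. Your triplicates show that the qPCR is precise, but 260/280 says nothing about integrity.

First, plot raw miR-375 and U6 Cts separately by operator and collection date. If U6 moves while miR-375 holds steady, suspect the reference. If only miR-375 moves, suspect islet purity. If both move, check input and inhibition too.

- U6 is a longer nuclear RNA that degrades and extracts differently from miRNAs. Try the geometric mean of two or three references, such as miR-16, miR-191 and snoRNA202, after confirming their stability.
- Exocrine carryover contributes U6 and RNases but little miR-375. Compare amylase and Ins2 mRNA in existing samples, and standardize hand-picking, digestion and recovery time.
- Small RNA recovery may differ between preps. Confirm that both people used the same miRNA-retaining protocol, and lyse similar islet numbers promptly.
- Absorbance is unreliable for dilute RNA. Requantify by fluorescence, and test a tenfold RNA dilution, which should add about 3.3 cycles unless inhibitors are present.

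Next, rerun your three highest and three lowest samples together with duplicate RTs and the extra references, and check their integrity on a Bioanalyzer. If the spread collapses, rerun the whole set that way. If it tracks degradation or amylase, collect fresh islets, balancing groups across operators and days.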